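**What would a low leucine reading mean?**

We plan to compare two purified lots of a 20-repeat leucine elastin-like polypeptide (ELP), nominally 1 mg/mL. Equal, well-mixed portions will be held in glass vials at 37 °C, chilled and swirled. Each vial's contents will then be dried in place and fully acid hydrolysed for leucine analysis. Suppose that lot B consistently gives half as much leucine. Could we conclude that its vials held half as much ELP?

**Best answer**

People will object that acid destroys tryptophan, but you're measuring leucine, which survives well.

Warming and chilling a sticky material before measuring it does catch my eye. Totals fall whenever part of the target clumps and a cleanup removes the clumps. Short leucine ELPs can remain aggregated in the cold, particularly above about 0.4 mg/mL, so a cold spin can discard them. Experience varies between labs, and anyone using that spin should check the pellet, keep warming brief and sonicate on ice beforehand.

That loss requires something to be left behind, however. You dry and hydrolyse everything in its original vial, and aggregated chains yield leucine just as dissolved ones do. Run the analysis as planned, with your usual standards, and conclude that B's vials held about half as much.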